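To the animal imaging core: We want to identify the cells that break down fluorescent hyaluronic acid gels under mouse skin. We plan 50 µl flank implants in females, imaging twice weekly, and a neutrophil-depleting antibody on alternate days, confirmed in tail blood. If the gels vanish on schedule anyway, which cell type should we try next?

Reply: Moving on would assume that your treatment had reached an entire population. Any members it misses keep working, and their work gets credited to someone else. Neuroanatomists meet this when small tracer injections miss the earliest-born cortical neurons, which are then assigned to another class simply for being unlabelled.

You would likewise be assigning degradation by elimination. Even with about 98% of blood neutrophils gone, implants can hold roughly a sixth of their usual number by day 10, probably enough to oxidize the gel. You could spend months on other lineages after wrongly dismissing this one.

Unchanged degradation would not show that other cells do the work, so stay with neutrophils. Compare gp91phox-deficient mice, which lack the phagocyte oxidative burst, with females of the same background. That defect essentially stops these gels from degrading. Then irradiate normal mice, transplant stem cells, and sample implants while they are stable and as breakdown starts. Breakdown that resumes as neutrophils arrive would support a key role for them, though macrophages could still contribute.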